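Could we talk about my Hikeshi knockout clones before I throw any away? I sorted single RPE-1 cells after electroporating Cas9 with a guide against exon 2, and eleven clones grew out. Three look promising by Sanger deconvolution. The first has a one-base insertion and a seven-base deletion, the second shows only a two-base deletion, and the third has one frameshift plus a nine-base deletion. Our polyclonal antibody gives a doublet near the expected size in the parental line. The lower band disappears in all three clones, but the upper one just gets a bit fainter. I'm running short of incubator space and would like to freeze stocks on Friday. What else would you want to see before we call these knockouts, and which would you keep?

Freeze all three on Friday, and keep the first two growing. The first is your best candidate, with two distinct frameshifts. The second could be homozygous, but a larger deletion may have removed a primer site on the other allele. The third is only a backup, since losing three amino acids may leave a functional protein.

The lower band is probably Hikeshi and the upper one cross-reactivity, though its dimming deserves a check. Treat parental cells and the first clone with Hikeshi siRNA for 72 to 96 hours, targeting outside exon 2, and blot with total protein normalization. If only the parental lower band falls, you're fine. If the upper falls too, suspect a surviving isoform.

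I'd also sequence RT-PCR products spanning exon 2 to look for in-frame skipping, and resolve the second clone with a PCR spanning several kilobases or copy-number qPCR. If a functional isoform survives, retarget an exon it shares.

For functional evidence, heat shock at 43°C for an hour and stain for HSP70/HSC70. Nuclear accumulation should be strongly reduced in the knockouts and restored by Hikeshi cDNA. Two independent clones passing those checks would convince me.

None of this needs to precede freezing. Bank three or more vials of each candidate, save pellets for DNA, RNA and protein, and freeze one vial each of the other eight before clearing them out.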